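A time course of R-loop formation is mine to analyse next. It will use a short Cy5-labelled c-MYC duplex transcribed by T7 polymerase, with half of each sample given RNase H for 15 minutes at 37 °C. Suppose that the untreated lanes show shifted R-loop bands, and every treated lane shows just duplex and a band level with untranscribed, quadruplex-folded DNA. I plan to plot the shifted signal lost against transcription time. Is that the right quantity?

The c-MYC motif has short loops, which makes me pause. On short T7 templates, R-loops containing that kind of DNA quadruplex can partly survive five minutes of RNase H at 25 °C. When they do, subtracting the treated lane throws away real R-loop signal.

Here the digest is longer and warmer, and nothing remains at the R-loop positions. Outcomes aren't uniform between labs, so clearance needs checking with one's own enzyme and template, but these treated lanes supply that check at every time point. The band beside the folded marker is quadruplex-containing DNA, which can remain once the RNA is gone. It doesn't belong in my R-loop count.

With no residue to subtract, digestible signal and undigested R-loop signal give the same answer. I'll measure the R-loop region as a percentage of total Cy5 signal in each lane, keeping the marker-level band outside that region. Then I'll subtract treated from untreated and plot the time course as planned.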